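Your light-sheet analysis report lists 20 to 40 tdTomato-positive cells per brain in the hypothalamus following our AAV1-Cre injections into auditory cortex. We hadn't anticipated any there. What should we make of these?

I'd treat them as probable background for now. Twenty to forty cells is within what false detections or reporter leak can produce, and it doesn't undermine your main labeling. In order of likelihood, I'd consider these explanations:

1. They are false detections. Lipofuscin, residual blood and bright edges near the third ventricle can all pass for cells. Real neurons should have processes and be dim in the autofluorescence channel. If these fail that test, mask the surfaces and recount.

2. The reporter is leaking. If you use Ai14 or a similar line, occasional cells express tdTomato without Cre. Expect a bilateral scatter unrelated to injection size, and use uninjected littermates as your baseline.

3. They are connected to the injected area. AAV1-Cre spreads anterogradely across synapses and also travels retrogradely, and very little Cre is enough to label a cell. Expect a mainly ipsilateral cluster in the same place across mice. Check for spill into temporal association cortex or underlying hippocampus, and reduce the volume or depth if you find it.

4. Virus reached the CSF. This would put cells along the ventricles or pial surface, including outside the hypothalamus. Inject more slowly, stay shallower and wait ten minutes before withdrawing.

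The quickest way to separate these is to inspect the cells in the raw stacks from three brains, then plot them by hemisphere and distance from the ventricle. Check the registration too. The Allen atlas counts zona incerta and the subthalamic nucleus as hypothalamus, and auditory cortex projects to zona incerta, so cells there would be unsurprising.

If it's still unclear, run two or three uninjected littermates through the same pipeline. Similar counts would let you report these as background. If an ipsilateral cluster holds up and interests you, look for axons there with a conventional anterograde tracer, then inject a retrograde tracer at that spot to confirm the cortical source.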